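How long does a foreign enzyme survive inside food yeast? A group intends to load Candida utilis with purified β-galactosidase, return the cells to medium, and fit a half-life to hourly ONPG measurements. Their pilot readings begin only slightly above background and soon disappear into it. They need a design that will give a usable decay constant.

For first-order loss, background-corrected activity per culture volume follows A(t) = A₀exp(−kt), and the half-life is ln(2)/k. Using culture volume avoids counting dilution by growth as decay. Estimating k therefore requires three things.

First, A₀ must be large, since each doubling buys another observable half-life. Buffer offers the most leverage. Early-log cells in salt-free MES should start two- to threefold above a standard PBS loading. Take YPD cultures below OD600 1 and suspend 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0. Preincubate 4–5 µg of enzyme with Xfect peptide for 30 minutes at room temperature, load for an hour, wash in PBS, and recover in YPD for 30 minutes at 30°C.

Second, cells must survive, because lysis inflates k. Removing walls to admit this large enzyme makes cells fragile without demonstrably increasing A₀, so load them intact.

Third, the signal must be internal. Trypsinize each sample (1%, five minutes, 37°C), wash, lyse, and subtract a no-peptide control.

Confirm the gain in your strain, since few have been examined. The fitted half-life may also include endosomal enzyme.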